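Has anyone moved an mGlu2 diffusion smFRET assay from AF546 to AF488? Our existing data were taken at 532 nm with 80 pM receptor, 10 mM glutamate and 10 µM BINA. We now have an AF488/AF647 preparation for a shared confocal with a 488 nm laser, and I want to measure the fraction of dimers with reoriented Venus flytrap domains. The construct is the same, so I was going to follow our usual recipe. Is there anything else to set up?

The main change is to lower BINA to 1 µM. It is fine at 10 µM with green excitation, but it raises the fluorescent background at 488 nm. Your recipe contains over 100,000 BINA molecules per receptor, so very faint emission is enough to obscure bursts. With saturating glutamate, 1 µM is reported to keep bursts distinguishable and still reorient the domains fully. I would work in this order.

1. Mix your 80 pM receptor with 10 mM glutamate and 1 µM BINA. A suitable buffer is saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Dilute the BINA stock tenfold in its solvent and add your usual volume.

2. Measure buffer without protein, both with and without ligand, at the power you will really use. The count rate must be well under your burst-search threshold, roughly one divided by the maximum interphoton time. For 0.16 ms, that is about 6 kHz.

3. Correct each channel in each ligand condition using corrected counts = raw counts − background rate × burst duration. Leftover donor background pushes FRET down and stoichiometry up. This cannot rescue bursts you never detected, which is why the dose comes first.

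4. Run your AF546 reorientation sensor at both 1 and 10 µM and check that the active fractions agree. Don't substitute a domain-closure sensor. Saturating glutamate already closes most domains, so the doses would look alike even if one were too low.

5. Compare the dye pairs by state populations, since their raw efficiencies will differ, and list the dose for each.

The background has only been described qualitatively on one setup, with no size, spectrum or source given, so let your own blanks guide you. Treat 1 µM as a working value, and recheck saturation if you change detergent, agonist or receptor variant.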